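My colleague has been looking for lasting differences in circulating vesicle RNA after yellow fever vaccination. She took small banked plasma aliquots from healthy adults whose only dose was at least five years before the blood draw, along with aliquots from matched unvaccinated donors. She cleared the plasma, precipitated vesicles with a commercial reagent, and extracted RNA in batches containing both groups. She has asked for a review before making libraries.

Direct precipitation is the routine choice for small volumes, and its weakness is that it brings down any flavivirus particles along with the vesicles. When one group carries virus, its libraries can acquire viral genomes and possibly host RNA associated with virions. For medium from infected cultures, one remedy is to add RNase A, heat to 56°C and spin before precipitating, because vesicles tolerate the heat better than virions do.

The deciding fact in her study is the five-year interval. Vaccine virus circulates in healthy recipients only briefly, within roughly the first two weeks. These samples were drawn long after that, so neither group has vaccine virions to remove. An extra heating step would put limited cargo at risk without correcting any imbalance between the groups.

I recommend that she make the libraries from the RNA she already has. She should keep both groups represented in each library batch and make the normal checks for haemolysis and storage time. Her report should also acknowledge that plasma precipitates include lipoproteins and protein-bound RNA.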